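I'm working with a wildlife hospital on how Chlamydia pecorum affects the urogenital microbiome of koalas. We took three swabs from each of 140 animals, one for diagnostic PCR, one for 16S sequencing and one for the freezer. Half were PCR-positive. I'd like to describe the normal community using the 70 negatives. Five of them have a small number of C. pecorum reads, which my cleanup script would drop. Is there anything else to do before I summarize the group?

Yes, find out whether those five koalas are infected. Your PCR and your sequencing examined different swabs, so the PCR's lower detection limit cannot show that the reads are false. Dropping them could build infected animals into your definition of normal.

Start with p(1−Se)/[p(1−Se)+(1−p)Sp], which estimates infection among negatives from prevalence p, sensitivity in practice Se and specificity Sp. With half the animals infected, near-perfect specificity and an assumed sensitivity of 90% to 95%, about three to six of your negatives would be misses.

Next, extract the five freezer swabs in a fresh batch and run replicate C. pecorum qPCR. Add blanks and swabs from koalas negative on both assays, which should rarely or never amplify. Review the sequencing plate too, since comparable reads in blanks or heavily infected neighboring samples would favor contamination.

Finally, transfer confirmed animals to the infected group and report your summary under both sets of labels. PCR-positive animals remain infected whatever their reads show. Support for this approach is limited and comes from human chlamydia, so let your qPCR establish how many confirm in koalas.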